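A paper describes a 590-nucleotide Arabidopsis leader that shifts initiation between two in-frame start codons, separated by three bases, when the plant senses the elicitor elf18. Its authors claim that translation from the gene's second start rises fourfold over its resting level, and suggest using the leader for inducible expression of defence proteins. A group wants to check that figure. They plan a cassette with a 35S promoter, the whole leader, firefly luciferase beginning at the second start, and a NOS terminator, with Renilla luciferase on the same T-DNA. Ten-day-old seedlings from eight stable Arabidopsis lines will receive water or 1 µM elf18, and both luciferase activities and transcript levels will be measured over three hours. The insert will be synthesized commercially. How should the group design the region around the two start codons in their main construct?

We want to measure initiation at the second start, so let us ask what makes light if we copy the native arrangement. We have AUG, three bases, then the AUG of luciferase. Ribosomes using the second start make luciferase, and those using the first make luciferase with two extra residues, which is very probably active too. We would be measuring their sum. As an illustration, if the second start rose from 10 to 40 of every 100 initiations, the fourfold claim would be true while the light barely changed. Neither Renilla nor transcript levels would uncover that, and an ordinary blot would not separate the products.

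Could we simply mutate the first AUG? That makes the signal specific, but it removes the competing start. If elf18 acts by letting more scanning ribosomes pass that codon, we would have opened the switch permanently and could wrongly reject the claim. We need the first start to keep capturing ribosomes without yielding luciferase.

A stop codon in the spacer would do that, but it could change both initiation contexts and would create a minimal upstream reading frame, with its own risks of stalling and reinitiation. Moving the first start out of frame is gentler. If we call the spacer XYZ and duplicate its first base, we get AUG XXYZ AUG. The first start keeps its upstream sequence and the important base immediately after it, and the second keeps its three preceding bases. Ribosomes from the first now pass the second in another frame and terminate within the luciferase sequence.

That early termination could encourage transcript decay, but the planned RNA measurements let us correct for abundance. The extra base might also disturb a structure involved in the switch, so a negative result would be less decisive than a positive one. We can be confident that the native fusion cannot isolate the claimed figure, and reasonably confident that so small an edit preserves regulation.

We should therefore order the whole leader with both AUGs intact and that single base inserted, leaving only the second in frame with luciferase. Alongside it, we should test the same construct with the second AUG disabled, to confirm that the light depends on that start.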